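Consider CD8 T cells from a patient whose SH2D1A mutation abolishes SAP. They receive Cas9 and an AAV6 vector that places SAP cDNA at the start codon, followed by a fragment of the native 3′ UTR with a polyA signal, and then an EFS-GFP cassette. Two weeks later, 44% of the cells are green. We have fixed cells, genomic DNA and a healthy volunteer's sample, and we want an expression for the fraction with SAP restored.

The insert holds two transcription units, and only the second is being observed.

Let i be the fraction of cells with correct integration, and u the fraction that are green from donor DNA elsewhere. Because EFS drives GFP in either case, the green fraction is approximately G = i + u.

SAP also requires the native promoter to work. If e is the probability that a correctly targeted cell expresses it, the SAP-positive fraction is P = i × e. Hence

P / G = e × i / (i + u).

Reading 44% as correction assumes that u is negligible and e is one. Yet G contains no information about e, which can approach zero with this layout. EFS may suppress the upstream promoter, and a polyA signal need not prevent that. The mechanism is unproven and the evidence narrow, so e must be measured.

Now delete EFS and the intervening UTR and polyA, and join the stop-free cDNA to P2A, GFP, WPRE and polyA. The suspected suppressor is gone, and both proteins share one transcript. Then G ≈ i × e ≈ P, provided that the gene is active in the cells examined.

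The procedure follows from these equations.

1. Measure P by staining for SAP, with unedited, vector-only and healthy controls. Subtract background and compare intensity with healthy cells. A SAP-null background is essential.
2. Accept GFP only if P / G is near one.
3. Otherwise, estimate i by junction ddPCR with one primer outside the homology arm. High i with low P means low e, which sorting cannot raise.
4. In that case, build the P2A donor with arms of about 850 bp and a genome below about 4.7 kb. Titrate it and remeasure P / G.
5. To obtain N expressing cells, plate N / P.
6. Confirm function in bulk and green cells, expecting cell-intrinsic bulk rescue to scale roughly with P.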